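A buffer that bursts the human cells in sputum probably leaves tough bacteria whole. Their DNA then evades a removal column and contaminates the purified RNA. Shaking the sample with small ceramic beads beforehand makes that DNA available for removal.

Dye injected under a living mouse's kidney capsule labels some tubules but barely enters the collecting ducts, which then look unresponsive. Access is probably the obstacle, and delivery through a fine pipette improves loading. In each case, a procedure serves only the accessible part of a sample.

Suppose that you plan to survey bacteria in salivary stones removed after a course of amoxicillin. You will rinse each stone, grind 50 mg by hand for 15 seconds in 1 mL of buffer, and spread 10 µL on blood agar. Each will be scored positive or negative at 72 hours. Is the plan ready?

Here too the target is embedded, and what a method cannot reach goes unrecorded.

| Case | Target | Likely obstacle | Result |
|---|---|---|---|
| Sputum | Bacterial DNA | Cell wall | Escapes removal |
| Kidney | Duct cells | Intervening tissue | Seem unresponsive |
| Stone | Live bacteria | Coarse mineral | May seem absent |

You should suspect an underestimate of colonization. The sputum remedy needs adapting, however, because ruptured bacteria cannot form colonies.

Kidney stones offer a guide. Their counts can approach the plating limit, here 100 CFU/mL, so homogenization affects whether they test positive at all. A single brief bead beating appears to liberate more than it kills. That balance needs checking in salivary stones before your survey.

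Randomize fragments of matched mass to grinding or to one 15-second run with metal beads at about 8,000 rpm, each in 1 mL. Plate identically and include blanks. If grinding leaves organisms trapped, disagreements should mostly be positive only after beating, in which case adopt beating.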